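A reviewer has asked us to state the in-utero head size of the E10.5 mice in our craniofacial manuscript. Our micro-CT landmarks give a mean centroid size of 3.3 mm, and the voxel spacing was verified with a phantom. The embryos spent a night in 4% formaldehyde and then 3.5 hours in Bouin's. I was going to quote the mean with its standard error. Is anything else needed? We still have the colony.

Embryonic heads treated with Bouin's can be a good quarter smaller in linear size before they ever reach the scanner. Your phantom and standard error cannot detect this, and the usual 10–20% rule understates it.

For the revision, divide by the retained fraction, 0.735. You could write, "Measured centroid size was 3.3 mm, corresponding to approximately 4.5 mm fresh, assuming retention of 0.735 along every axis." Do not take the factor's cube root.

Add that the factor is tentative and that published experience is mixed. Then test it with your colony. Stage new embryos by tail somites and photograph them submerged, in an unchanged position, at dissection, after fixing and after scanning. Using identical landmarks, divide the final mean centroid size by the initial mean and use that as your divisor. Freshly dissected size stands in for uterine size.

For later collections, formaldehyde–glutaraldehyde should reduce the loss to around 2–8%. Compare each head's shape with its fresh photograph regardless, because good size retention offers no assurance against distortion during scanning in air.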